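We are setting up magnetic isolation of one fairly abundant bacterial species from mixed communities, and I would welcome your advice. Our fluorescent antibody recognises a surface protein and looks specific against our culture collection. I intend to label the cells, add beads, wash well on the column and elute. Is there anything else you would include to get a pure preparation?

I would add a protease step just before the column. Your specificity tests show what the antibody binds, but in a community other species may adhere to the target itself. Washing won't shift them, and a strainer or second column is unlikely to help.

Label and add beads as planned. Next, wash the cells and remove the supernatant completely, as serum blocks trypsin. Incubate them in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Transfer to a conditioned column on the magnet, collect the flow-through, rinse three times and elute off the magnet. Although you might expect digestion to strip the label, cells can shed their companions and still be bright and retained.

This has not been established across antigens, or for rare targets. Try one labelled sample both with and without enzyme, and inspect the fractions by cytometry and microscopy. If target yield declines, use a shorter treatment. Judge purity by culture and sequencing too, since an aggregate of several species registers as one fluorescent event.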